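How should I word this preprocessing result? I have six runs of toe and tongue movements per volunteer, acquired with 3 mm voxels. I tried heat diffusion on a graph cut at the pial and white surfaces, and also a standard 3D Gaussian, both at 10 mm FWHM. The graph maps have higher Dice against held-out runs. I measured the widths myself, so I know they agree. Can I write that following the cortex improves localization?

Not yet. Even at a verified width, a cut graph has fewer voxels to average. For an idealized sheet one voxel thick, your settings give about 25, against about 125 in a volume. If Dice penalizes blur, the graph can win just by smoothing less.

Feed repeated unit-variance white noise volumes through each volunteer's pipelines, resampling included. The reciprocal of each voxel's output variance is its effective count, N. Find the narrower Gaussian with the same median gray matter N as your graph. Check real residual variances too, since correlated noise makes this match approximate.

Now score that Gaussian, unsmoothed data and several widths of both methods against your held-out runs. Plot Dice, correlation and absolute error against N. A graph advantage at equal N supports your sentence, whereas a shared curve means averaging is explanation enough. If neither beats unsmoothed data, write that the graph harmed agreement less. Report reliability and gray matter share separately.

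How much anatomy itself usually contributes is unsettled, so this could go either way.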